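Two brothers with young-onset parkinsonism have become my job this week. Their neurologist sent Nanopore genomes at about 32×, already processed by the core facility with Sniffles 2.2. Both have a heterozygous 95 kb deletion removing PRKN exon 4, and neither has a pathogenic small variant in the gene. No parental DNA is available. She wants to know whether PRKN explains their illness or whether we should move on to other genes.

Ordinarily I would count the pathogenic calls, find one and move on, but that assumes a second large variant would have been called too. Beyond 50 kb, Sniffles rejects deletions whose centre retains more than about 0.66 of the flanking depth. A real heterozygous loss sits near 0.5, so patchy coverage could hide a larger deletion in either brother. For now, both genotypes are undetermined.

I need depth plots first, extending a few megabases past both ends of PRKN. Twice the binned depth over the diploid baseline gives me copy number. Next I'll try `--long-del-coverage 1.5 --long-dup-coverage 1.1`, believing extra calls only if depth and junction reads agree. That may rescue a deletion. For large gains I'll trust the plot, since even realigning with NGMLR may leave them uncalled.

If a second variant appears, I'll phase it with reads, or request optical mapping if they cannot link the two. I'll report just one deletion only if every other exon has two copies and the rerun adds nothing credible.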